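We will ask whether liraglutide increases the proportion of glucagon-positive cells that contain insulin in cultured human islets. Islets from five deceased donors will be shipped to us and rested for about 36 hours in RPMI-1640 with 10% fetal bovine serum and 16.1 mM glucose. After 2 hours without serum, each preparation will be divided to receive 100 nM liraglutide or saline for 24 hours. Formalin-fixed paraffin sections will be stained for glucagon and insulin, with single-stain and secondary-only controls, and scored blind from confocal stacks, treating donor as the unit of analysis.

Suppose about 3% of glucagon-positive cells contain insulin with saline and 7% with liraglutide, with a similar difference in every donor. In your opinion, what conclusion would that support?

The first thing I'd consider is what these islets have been through. Isolation, shipment, 16.1 mM glucose and serum withdrawal can all disturb endocrine cell identity, and may account for some of your 3% baseline. But each preparation is divided after those exposures, so both arms share them. To produce the difference by itself, stress would have to be consistently greater in the liraglutide half from all five donors, and nothing in your design suggests that. Stress could make cells more responsive to the drug, which limits generalisation but still leaves a drug effect.

A scoring error might cancel less neatly, because liraglutide can change insulin staining in neighbouring β cells and thus the chance of assigning their signal to an α cell. Single-stain controls don't test that kind of overlap. However, it would have to add four false positives per hundred glucagon-positive cells in blinded confocal stacks. That is unlikely if you require both hormones in the cytoplasm around one nucleus through successive planes, and stimulated secretion would tend, if anything, to deplete the neighbours' insulin.

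The denominator could also differ between arms. Yet going from 3% to 7% solely through loss of glucagon-only cells would require nearly 60% of them to disappear or become unstained within a day. That is implausible and would be conspicuous in your sections.

I think the result would support the conclusion that 24 hours of 100 nM liraglutide increases the proportion of glucagon-positive cells containing insulin, by about four percentage points or a little over twofold, in human islets cultured under these high-glucose conditions. It would not establish α-to-β conversion, since β cells acquiring glucagon or better survival of existing double-positive cells could contribute, nor would it show that this happens in patients. It does answer the question you set.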